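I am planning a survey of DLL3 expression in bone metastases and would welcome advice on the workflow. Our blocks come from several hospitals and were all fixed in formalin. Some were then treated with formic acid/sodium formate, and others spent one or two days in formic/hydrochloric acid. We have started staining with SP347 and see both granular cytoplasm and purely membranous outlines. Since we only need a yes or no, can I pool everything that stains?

Please sort them first. Prolonged formic/hydrochloric acid can create membrane staining as well as weaken true signal, so even a yes can be wrong.

1. Obtain each block's decalcifier and exposure time. Formic acid/sodium formate appears much gentler.

2. Record the compartments separately, accepting granular cytoplasmic staining as expression.

3. Label membranous-only cases from prolonged strong acid "indeterminate, possible decalcification artefact". Count them as neither positive nor negative.

4. Retest those using undecalcified or validated, gently decalcified tumour, ideally from the same lesion.

5. Check each process locally, since the evidence is sparse and comes from cell lines. Run replicate negative, low and higher expressers at your actual exposure times, alongside matched material given only 24 hours in neutral buffered formalin. The treated negative is what reveals false staining.

6. Have two readers calculate H-scores as 1 × percent weak + 2 × percent moderate + 3 × percent strong. Accept a process only if negatives stay negative, low expressers remain detectable, localisation is preserved and shifts are comparable to replicate and reader variation.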